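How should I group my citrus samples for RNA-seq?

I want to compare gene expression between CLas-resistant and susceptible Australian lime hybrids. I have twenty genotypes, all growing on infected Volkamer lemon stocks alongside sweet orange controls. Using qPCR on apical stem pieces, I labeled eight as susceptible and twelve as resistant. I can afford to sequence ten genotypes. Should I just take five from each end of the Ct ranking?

Your stem readings come from phloem connected to an infected lemon, which probably keeps exporting bacteria into every scion. Since qPCR counts these arrivals, dead ones included, a resistant hybrid can occasionally read like sweet orange even at its apex. Your five lowest Ct values could therefore include resistant genotypes, blurring the expression contrast.

Freeze your RNA samples now, but settle the labels before sequencing. Confirm that each stock is infected, then test midribs and young flush on several dates. Graft two 3–5 cm apical budwood pieces per plant onto healthy sweet orange, tip-prune after three months, and check recipient leaves at 12 and 24 months. Last, cut scions to 5 cm above the union and test the leaves that have regrown after 30 days.

Build the susceptible group from genotypes with reproducible leaf infection or control-like transmission. Build the resistant group from those negative in all three tests while controls turn positive. Within that group, prefer genotypes with negative tips too, since these tests cannot rule out low-level infection.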